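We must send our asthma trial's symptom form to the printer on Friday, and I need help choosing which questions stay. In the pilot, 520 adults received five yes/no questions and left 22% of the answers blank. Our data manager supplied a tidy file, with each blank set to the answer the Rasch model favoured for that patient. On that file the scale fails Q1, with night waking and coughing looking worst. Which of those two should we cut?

Cut neither on this evidence. Giving every blank its favoured answer removes the chance variation that a Rasch model requires, and fitting the tidy file again does not repair the damage. With over a fifth of answers treated this way, a perfectly good form may well fail Q1, so you risk losing a useful question for the whole trial.

Today, obtain the original file and estimate the model by marginal maximum likelihood from patients' own answers alone. Rerun Q1, whose false alarm rate should now be much closer to its stated level. Get a second reading of fit from patients who answered all five.

Tomorrow, measure that rate for your own design, since it is not well established in general. Generate many pilots from the fitted model and remove 22% of answers, first haphazardly and then depending on symptom severity. Analyse each exactly as you did the real data, comparing results before and after removal.

On Friday, print all five questions unless one still misfits beyond what those simulations ordinarily produce.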